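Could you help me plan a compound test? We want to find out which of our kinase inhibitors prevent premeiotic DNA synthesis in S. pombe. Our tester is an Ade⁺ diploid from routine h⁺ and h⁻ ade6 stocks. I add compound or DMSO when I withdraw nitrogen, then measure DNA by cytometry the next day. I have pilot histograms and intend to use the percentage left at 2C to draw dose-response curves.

First remake the tester from prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 parents, which cannot switch mating type. Link natMX to one allele and hphMX to the other, mate overnight on malt extract, and select on rich agar containing both antibiotics. Start each assay from fresh colonies.

Your present selection lets through cells expressing only one mating type, which should remain at 2C and resemble inhibited cells. It also permits mating, which swells the higher peaks. Before dosing, confirm that the new tester in DMSO sporulates within 24 hours without mating.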